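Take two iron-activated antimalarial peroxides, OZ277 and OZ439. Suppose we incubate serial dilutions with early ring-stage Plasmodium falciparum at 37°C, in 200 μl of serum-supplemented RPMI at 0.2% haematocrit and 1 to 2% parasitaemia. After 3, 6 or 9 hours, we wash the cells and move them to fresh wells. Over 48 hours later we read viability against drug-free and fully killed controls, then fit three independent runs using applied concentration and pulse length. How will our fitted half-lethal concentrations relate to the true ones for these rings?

I am using applied concentration as a stand-in for exposure, so I first wonder whether anything consumes these peroxides during the pulse. Ferrous iron and free haem cleave them, but RPMI has no added iron salts, serum iron is mostly ferric and bound to transferrin, and haem inside intact oxyhaemoglobin reacts poorly. Each well holds only 0.4 μl of red cells, of which 1 to 2% contain early rings that have barely begun digesting haemoglobin. To halve the average exposure over nine hours, I would need a half-life of roughly four hours. That is conceivable in dense trophozoite cultures, but here I expect much slower loss, particularly for OZ439. Warm, near-neutral medium alone does little to these ozonides over that time.

Next I consider the plastic. Both compounds are lipophilic, and drug adsorbed to a well could leach back and turn a short pulse into two days of treatment. However, the washed cells move to fresh wells, leaving that reservoir behind. Some drug travels in their membranes, but the tiny pellet, after washing and roughly 500-fold dilution into fresh medium, should supply little.

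Serum binds these drugs too, which lowers the free concentration while helping to keep them dissolved and off tips and walls. That makes the potency specific to this medium, as is normal for a culture measurement. The washes add minutes to a pulse lasting hours, and the drug-free controls experience the same handling. Waiting over 48 hours then lets survivors reinvade, while the fully killed controls account for signal from dead parasites.

I therefore expect the fitted half-lethal concentrations to be close to the true values for these rings in this medium, and to fall as the pulse lengthens. Any overestimate from drug loss should be small beside ordinary variation between runs, so I would fit applied concentration and pulse length without a degradation correction.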